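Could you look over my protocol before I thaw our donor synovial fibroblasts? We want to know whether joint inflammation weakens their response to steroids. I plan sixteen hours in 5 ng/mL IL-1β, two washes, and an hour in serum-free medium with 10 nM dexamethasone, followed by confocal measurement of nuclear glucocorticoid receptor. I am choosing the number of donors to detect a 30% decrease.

Your washes remove something the decrease probably depends on. In lung epithelial cells, 30% is a reasonable expectation only when IL-1β is present overnight and stays through the steroid hour. Either exposure alone should change little, and the long pretreatment is no assurance that inhibition survives washing.

Make your main arm overnight IL-1β followed by dexamethasone plus fresh 5 ng/mL IL-1β. Compare it with steroid-only, pretreatment-only and co-treatment-only wells, all washed alike. Fibroblasts may retain the effect longer, so pilot those four arms before fixing your donor number.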